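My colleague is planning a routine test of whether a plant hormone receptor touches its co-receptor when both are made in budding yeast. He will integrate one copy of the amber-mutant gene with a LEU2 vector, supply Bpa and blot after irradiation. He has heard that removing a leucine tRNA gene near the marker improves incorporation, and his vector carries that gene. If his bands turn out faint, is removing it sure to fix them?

No, although it is the first thing to try. In yeast carrying multicopy pESC-LEU, that gene greatly reduces Bpa incorporation, going by experimenters' experience rather than a documented comparison. Integrated vectors are untested, and a benefit that works through plasmid copy number might not transfer. He should delete the gene, by inverse PCR if HpaI and SfoI are unsuitable, and compare both backbones at one known contact site, with and without Bpa and UVA. If the gene matters, deletion will raise Bpa-dependent signal or lower readthrough, and he should then build his receptor mutants on the deleted vector.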